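What does a successful positive control actually guarantee? Consider tumour cells in blood, identified by staining their cytokeratin. Directly labelled antibodies perform well on a line with abundant protein, but overlook most cells in which it is scarce. Those require a brighter, two-layer stain.

Consider also the enzyme CaMKII, whose clusters are measured by pelleting. Its alpha form comes down at moderate speed, while beta clusters mostly need ultracentrifugation, probably because they are smaller or less compact. Each control proves only that the test is strong enough for the control.

**Worked case**

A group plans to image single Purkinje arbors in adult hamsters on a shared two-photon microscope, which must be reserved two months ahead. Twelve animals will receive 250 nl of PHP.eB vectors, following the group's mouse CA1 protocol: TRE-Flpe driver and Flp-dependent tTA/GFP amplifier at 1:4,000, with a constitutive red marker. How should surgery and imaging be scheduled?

The timetable assumes that a strength proven on one target will serve another. Where thresholds differ, the second may give no usable signal at all. CA1 resembles the bright line or the alpha form, and Purkinje cells may resemble their overlooked counterparts, leaving the group with twelve animals and nothing to trace. There is one difference: better detection rescues the earlier cases, whereas here the cells must be made to switch on.

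In mice, Purkinje cells require about 1:30, which is 30–300 times the hippocampal driver dose, probably because feedback is harder to initiate. Whether hamsters agree must be tested, so schedule a pilot first. Maintain the amplifier at 60% of the volume, as activation is nonlinear in genome number, and adjust only the driver to give 1:3, 1:30, 1:300 and 1:3,000. Examine replicates at three weeks. Strong red with little green calls for more driver, while weak red suggests poor delivery or tropism. Reserve the microscope once a ratio gives separable arbors, and inject the cohort three weeks before that date.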